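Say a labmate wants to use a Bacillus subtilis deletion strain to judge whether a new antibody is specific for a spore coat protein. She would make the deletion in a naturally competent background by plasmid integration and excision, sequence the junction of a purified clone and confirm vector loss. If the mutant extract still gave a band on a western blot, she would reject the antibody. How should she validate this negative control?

Her checks establish the edit at one locus, but her verdict on the antibody requires cells that cannot make the protein at all. Clones constructed like hers can keep a copy of the gene in another part of the genome. That is known only from an incidental observation in one B. subtilis strain, with the reason and frequency unresolved. Were such a copy expressed, she could reject a good antibody for detecting its real target.

The first addition I would make is a PCR whose two primers both fall within the removed sequence and match no paralog. She should see a product from the parent and none from the mutant or a template-free tube. An unrelated locus must amplify from the same mutant DNA.

A positive clone needs restreaking and a fresh extraction, and should be replaced if it is positive again. If every candidate behaves that way, she should sequence the amplicon and then the genome.

She should judge the antibody only against a clone that has passed this additional check.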